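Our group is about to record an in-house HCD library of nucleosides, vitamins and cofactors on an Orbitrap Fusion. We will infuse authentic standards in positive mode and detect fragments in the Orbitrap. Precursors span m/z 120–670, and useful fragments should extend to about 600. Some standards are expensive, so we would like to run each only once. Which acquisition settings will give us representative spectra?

Choose the first mass, where each scan begins, using cheap standards. The conventional 50 can leave a Fusion detecting fragments poorly above about five times that value, which matters for precursors over 250. This rests on a small set of unquantified spectra, and outcomes vary between labs.

Infuse something near m/z 400 with fragments on each side of 250. Cycle between 50 and 85 several times under otherwise identical conditions. Your instrument is affected if absolute intensities above 250 repeatedly climb at 85 while those at 85–250 stay similar.

In that case 85 is a reasonable working value, but it may still weaken your fragments above 425. Compare it with 120, one fifth of 600, on a heavier standard. That figure is only projected from the fivefold rule and removes more small ions, so use it for the largest compounds only if their heavy fragments gain.

Record precursors below 250 from 50. For the rest, make 85 your default if the instrument is affected, and keep 50 if nothing climbs.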